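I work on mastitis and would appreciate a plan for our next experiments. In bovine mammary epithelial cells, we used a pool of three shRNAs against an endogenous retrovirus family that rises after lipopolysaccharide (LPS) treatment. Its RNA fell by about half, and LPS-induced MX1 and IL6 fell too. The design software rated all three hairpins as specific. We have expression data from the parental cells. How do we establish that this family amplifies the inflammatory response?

Endogenous retroviruses can both trigger inflammatory signaling and respond to it. Their double-stranded RNA activates interferon and NF-κB, which can act on retroviral promoters. Silencing one family could therefore pull down distant ones, whatever the software says. Evidence for this spread is narrow and comes from human cells, and feedback is only a proposed cause. The first five steps matter most.

1. Pick roughly five other families that are expressed or LPS-inducible in your cells, including ones with no hairpin match.
2. Align and cluster the copies of each. Put primers where each cluster varies least, and confirm that they cannot amplify your target.
3. Run the panel and target together for each individual hairpin, with and without LPS. Include no-reverse-transcriptase reactions to reveal genomic DNA.
4. Subtract the reference-gene Ct from each family's Ct to get ΔCt, then subtract the matching non-targeting control's ΔCt to get ΔΔCt. The fraction left is 2^(−ΔΔCt). Decide beforehand what loss matters, and accept a family as spared only if its confidence interval excludes that loss.
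5. Match the claim to the outcome. If others fall, attribute the weaker response to lower expression of several families after targeting one. Your target might initiate the effect while contributing little active RNA. If they stay level, claim specificity within the panel.
6. To examine double-stranded RNA, immunoprecipitate it and measure every affected family against input. Use strand-specific reverse transcription as well, since ordinary assays merge the strands and antisense RNA can predominate.
7. To probe feedback, inhibit interferon or NF-κB signaling in control cells and restore it in knockdown cells. The other families should fall in the first case and rise in the second. This test is reasonable but unvalidated. Matching results from separate hairpins make off-target silencing less likely, but leave feedback open.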